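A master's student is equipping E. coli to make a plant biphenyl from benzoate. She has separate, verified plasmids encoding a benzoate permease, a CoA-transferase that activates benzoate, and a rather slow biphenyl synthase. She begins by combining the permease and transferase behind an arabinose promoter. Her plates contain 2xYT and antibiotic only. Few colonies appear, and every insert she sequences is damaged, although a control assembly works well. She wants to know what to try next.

Results like these arise when an intact plasmid harms its host, leaving mostly faulty assemblies to form colonies.

Question 1. How could this pair be harmful without arabinose or added benzoate?

Answer. Uninduced promoters still yield some protein, and yeast extract supplies trace benzoate derivatives. Together, the proteins probably lock the cell's scarce CoA into a thioester it cannot use. Repeating the assembly repeats that selection.

Question 2. What should she build instead?

Answer. She should put all three genes on one plasmid, never joining the first two without the synthase. It releases CoA using the host's malonyl-CoA. Despite being slow, it only has to keep up with trace thioester formation, so the bigger plasmid may be easier to recover.

Question 3. What would remain to be checked?

Answer. Inactive clones also survive, so she should assay thioester formation and compare benzoate sensitivity with a permease-free control, with and without arabinose. CoA trapping itself remains unproven. Better recovery of the original pair on defined medium would support it.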